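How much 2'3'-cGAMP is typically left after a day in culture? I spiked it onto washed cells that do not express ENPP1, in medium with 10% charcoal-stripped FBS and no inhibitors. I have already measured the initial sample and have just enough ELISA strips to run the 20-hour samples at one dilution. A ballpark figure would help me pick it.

Best answer: Most people would assume that serum enzymes had eaten nearly everything and load the samples almost neat. That would probably overshoot your curve. Stripping is meant to remove small molecules, yet stripped FBS can also lack normal serum's ability to hydrolyze cGAMP. Your cells bring no ENPP1, so my ballpark is that most of the spike remains.

Reuse the dilution that worked initially, or divide the spiked concentration by your curve's midpoint. This rests on one commercial product, so confirm your lot with an overnight spike in cell-free medium.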